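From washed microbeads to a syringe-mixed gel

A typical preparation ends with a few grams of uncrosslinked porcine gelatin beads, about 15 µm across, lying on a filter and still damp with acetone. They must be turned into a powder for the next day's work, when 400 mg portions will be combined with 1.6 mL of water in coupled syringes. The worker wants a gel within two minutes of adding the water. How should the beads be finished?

Dry the beads as a thin, ventilated layer for 24 hours at atmospheric pressure, 25 °C and about 25% relative humidity, and seal them once their mass is constant. Avoid finishing under high vacuum. Although it needs no heat, it leaves a powder that wets several times more slowly. Only hydrated surfaces stick under shear, so gelation lags as well. A suitable powder takes up a 20 µL water droplet in roughly one second. Beads that have already been vacuum-dried remain usable, provided they rest in water for 60 minutes before mixing.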